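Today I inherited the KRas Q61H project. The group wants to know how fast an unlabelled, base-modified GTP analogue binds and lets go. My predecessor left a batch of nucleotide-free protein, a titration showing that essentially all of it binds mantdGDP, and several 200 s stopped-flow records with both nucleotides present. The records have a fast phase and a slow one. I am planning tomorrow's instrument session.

What could make fluorescence arrive late? Probe replacing analogue could, but so could KRas slowly leaving a state that cannot bind. Such a pool might hold a fifth to a third of the protein, and the titration would miss it because it all binds eventually. Its existence rests on kinetic fitting, so I should look for it in this batch before assuming it.

The shot I cannot skip is thus 1 µM protein against 1 µM probe, with no analogue, for all 200 s. Afterwards I will repeat it with 0.5, 1 and 3 µM analogue, holding Mg²⁺ at 2 mM.

I will first compare that control with numerically integrated one-step binding. Matched concentrations trail off hyperbolically, so counting exponentials would fool me. I am looking for signal that keeps growing beyond that tail.

My model needs R + M ⇌ RM for probe and R + C ⇌ RC for analogue. Extra growth in the control means it also needs N ⇌ R, where ka makes protein competent and kb reverses that. Leaving this out would hand the protein's slow amplitude to the analogue. On paper, its on-rate then comes out too high, by nearly twofold in plausible conditions, and its off-rate too low if conversion lags replacement.

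I will initialise R at its equilibrium share, ka/(ka + kb), guessing 0.75, and seed the on-rates at 5 µM⁻¹ s⁻¹. These will float, while the probe's off-rate stays at 10⁻⁴ s⁻¹. Every trace goes into a single fit of offset + scale × [RM], and the same constants must match the control too. Dividing the analogue's off-rate by its on-rate gives Kd.

Finally, I will run GDP, which stays bound and so cannot produce a replacement phase. Should conversion and replacement overlap in rate, I will preload the analogue and displace it with saturating probe. Should the analogue merely delay binding without contributing a phase, I can claim only Kd.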